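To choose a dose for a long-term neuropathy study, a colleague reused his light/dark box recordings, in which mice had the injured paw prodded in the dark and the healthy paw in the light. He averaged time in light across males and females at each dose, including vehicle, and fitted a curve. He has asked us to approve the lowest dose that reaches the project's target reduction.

Most people would read the dose off that curve, as he did. However, females can fail to learn avoidance where males succeed, despite similar totals. That would flatten the curve by about half and push his choice too high.

Before approving, calculate each vehicle mouse's percent time in light in the last five minutes minus the first five. Confirm a rise within each sex, using confidence intervals and individual traces. Refit using these shifts, pooling only if both sexes pass and behave similarly. For a sex that fails, the effective dose remains undetermined.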